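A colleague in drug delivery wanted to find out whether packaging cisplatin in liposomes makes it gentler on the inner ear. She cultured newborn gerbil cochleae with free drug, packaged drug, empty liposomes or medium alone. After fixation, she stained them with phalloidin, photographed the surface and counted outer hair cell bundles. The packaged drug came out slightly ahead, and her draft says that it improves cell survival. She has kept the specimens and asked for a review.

The draft treats every bundle as a cell, which is unsafe after cisplatin. The drug can decapitate a hair cell, leaving its bundle and even its cuticular plate with no body underneath. If the formulations leave different proportions of these remnants, a slight advantage could be created or concealed. The error amounts to several percent in neonatal mouse cultures, but its size cannot be assumed for gerbils or liposomes. I recommend the following recount.

1. Label all four groups for myosin VIIa as well as with phalloidin, so that each bundle can be traced to a body. This is the essential change.
2. Select equal lengths at corresponding positions, for example 220 μm at 20% of the distance from either end. Treat each region separately, because damage can vary along the cochlea.
3. Acquire optical sections from the bundle tips to the bottoms of the cells. Read them individually, as a merged image can lend an orphaned bundle the body next door.
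4. Record bundles with bodies, bundles without bodies and bodies without bundles. The first are the intact survivors. Present the third separately, since they may be injured but alive.
5. Compute 100 × mean treated intact count / mean control intact count, scoring controls by the same rule.
6. Find d, the fraction of bundles with no body, for every group. Intact survival equals bundle-based survival × (1 − treated d) / (1 − control d). This reveals how much each original estimate was distorted.

If restaining proves impossible, she should call the result "bundles remaining as a percentage of control" and explain that it may overstate survival. She should not borrow a correction from mice, and the small advantage would remain unresolved. Even a successful recount describes the cells only at fixation and does not establish that they work.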